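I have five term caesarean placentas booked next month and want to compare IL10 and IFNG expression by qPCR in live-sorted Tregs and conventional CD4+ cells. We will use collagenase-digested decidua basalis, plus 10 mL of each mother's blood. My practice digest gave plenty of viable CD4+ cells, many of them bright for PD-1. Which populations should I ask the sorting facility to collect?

Request CD25-high CD26-low Tregs from the decidua, since a CD127 cutoff would cost you genuine Tregs there. For the comparison tube, request all CD25-low/intermediate CD4+ T cells, leaving some space below the Treg gate. Include the PD-1-bright cells in that range, as those without FOXP3 are probably ordinary effectors and dropping them could understate IFNG. Sort the blood on CD25/CD127 as normal.

This may not hold everywhere, as labs report mixed outcomes. Use FOXP3/Helios staining on spare digest to compare how pure and how complete the CD26 and CD127 Treg gates are.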